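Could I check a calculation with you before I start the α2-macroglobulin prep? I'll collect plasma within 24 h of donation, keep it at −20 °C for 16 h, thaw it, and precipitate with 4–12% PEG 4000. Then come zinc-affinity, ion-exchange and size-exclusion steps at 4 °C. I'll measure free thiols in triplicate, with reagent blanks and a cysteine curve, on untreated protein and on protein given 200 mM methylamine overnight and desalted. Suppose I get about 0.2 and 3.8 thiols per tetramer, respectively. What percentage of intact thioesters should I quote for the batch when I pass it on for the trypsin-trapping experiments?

Each α2-macroglobulin subunit has one thioester, and methylamine releases one thiol from each intact bond, so the maximum is four per tetramer. The 0.2 in your untreated sample was already free, which leaves 3.8 − 0.2 = 3.6 released by methylamine, and 3.6/4 is 90%.

Could the freeze and thaw have cost you some thioesters? Perhaps a few, but you're assaying the finished protein, so any loss is already reflected in the figure. Reoxidation overnight would lower the treated reading, and at 3.8 out of four there's little room for that.

I'd quote about 90% intact thioesters, or 3.6 per tetramer, with the uncertainty from your triplicates.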